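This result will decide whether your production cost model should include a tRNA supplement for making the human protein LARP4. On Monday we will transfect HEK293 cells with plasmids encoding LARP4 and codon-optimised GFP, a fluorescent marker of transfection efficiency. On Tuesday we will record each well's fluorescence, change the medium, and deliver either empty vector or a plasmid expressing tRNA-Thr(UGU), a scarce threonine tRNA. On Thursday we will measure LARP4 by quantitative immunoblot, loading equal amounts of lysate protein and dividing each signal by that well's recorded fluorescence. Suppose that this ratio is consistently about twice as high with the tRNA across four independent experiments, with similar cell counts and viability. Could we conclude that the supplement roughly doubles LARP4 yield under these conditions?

Extra tRNA could alter translation of GFP as well as LARP4, even with a codon-optimised marker, and that would ordinarily make us wary of dividing one by the other. Here, though, fluorescence is recorded on Tuesday before the tRNA plasmid is delivered. The supplement cannot change a measurement already taken, so the denominator reflects only how well the first transfection worked, which is what we want to correct for.

Might the second plasmid change the LARP4 gene dose or stress the cells? The LARP4 plasmid went in a day earlier and the medium is changed, so the two are not competing in a delivery mixture. Control wells also undergo a second transfection, with empty vector, which matches the handling and DNA burden. Some cells will miss the tRNA plasmid, and some LARP4 will predate it, but both would dilute a benefit, and both are part of the process whose yield we are measuring.

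Equal protein loading gives us LARP4 per unit of lysate protein, whereas the cost model needs LARP4 per culture. For that fraction to double with no gain in product, total protein per well would have to halve. With similar cell counts and viability, each cell would need to lose half its protein while growing normally, which is implausible. As for measurement noise, a quantitative immunoblot can readily resolve a twofold difference, and random loading or transfer errors are unlikely to reproduce the same ratio in four independent experiments.

Yes, we could conclude with good confidence that the supplement roughly doubles LARP4 yield under these conditions. Whether the gain comes from faster decoding, a more stable message or an indirect effect makes no difference to the amount of protein obtained. We should go ahead as planned and, if the result comes out as described, put the supplement into the cost model at about twice the yield.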